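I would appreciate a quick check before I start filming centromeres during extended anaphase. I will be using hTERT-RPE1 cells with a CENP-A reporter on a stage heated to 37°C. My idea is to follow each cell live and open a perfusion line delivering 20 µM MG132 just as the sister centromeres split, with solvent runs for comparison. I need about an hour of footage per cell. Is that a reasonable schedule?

Yes, it is. Dosing at anaphase onset fails in Drosophila S2 cells at 25°C, where one starts with cells treated 30–60 minutes before they enter anaphase. You have hTERT-RPE1 cells at 37°C, and in those, 20 µM MG132 at onset or 1–2 minutes earlier gives hours of arrest. Just make sure the drug arrives promptly, because adding it 1–2 minutes after onset leaves anaphase duration unchanged. Prime the perfusion line, watch the centromeres continuously, and dose as they split, just as you planned.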